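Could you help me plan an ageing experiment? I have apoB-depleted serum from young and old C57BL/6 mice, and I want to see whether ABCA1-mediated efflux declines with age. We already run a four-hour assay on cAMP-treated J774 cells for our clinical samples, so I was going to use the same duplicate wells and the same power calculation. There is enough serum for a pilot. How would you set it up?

Redo the power calculation around an ABCA1 signal of roughly one percentage point. Your totals may reach 10-12%, but with mouse serum only 0-2 points are likely to come through that transporter. Your clinical assumptions could make it look several times larger. If ageing halved it, you would be looking for about half a point.

For the pilot, put each serum on cells pretreated for 16-18 hours with 0.3 mM cpt-cAMP and on cells left untreated. Use triplicates or more. Correct each set for its own serum-free blank, then subtract untreated from treated percent efflux, keeping any negative answers.

The standard error of that subtraction is sqrt(s1²/n1 + s2²/n2), from the two standard deviations and well counts. Use it to choose the number of wells, and use the spread among mice to choose group sizes. Add lipid-free apoA-I controls, which should respond severalfold to cAMP even when serum barely does.

These expectations have not been widely confirmed, so trust your pilot if it disagrees.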